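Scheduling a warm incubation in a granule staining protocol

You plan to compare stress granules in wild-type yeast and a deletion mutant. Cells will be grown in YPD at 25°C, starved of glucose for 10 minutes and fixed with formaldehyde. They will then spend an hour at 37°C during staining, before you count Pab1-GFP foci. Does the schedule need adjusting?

No change is needed. An hour at 37°C suppresses these granules when living yeast experience it before losing glucose. Your cells reach that temperature after fixation, when assembly has already been stopped and they can no longer respond to heat.

Fix and stain both strains in parallel, include fed samples, and use the same exposure and counting threshold throughout. Keep the warm incubation, and if starved wild type shows its usual foci, treat a reproducible shortage in the mutant as a granule phenotype.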